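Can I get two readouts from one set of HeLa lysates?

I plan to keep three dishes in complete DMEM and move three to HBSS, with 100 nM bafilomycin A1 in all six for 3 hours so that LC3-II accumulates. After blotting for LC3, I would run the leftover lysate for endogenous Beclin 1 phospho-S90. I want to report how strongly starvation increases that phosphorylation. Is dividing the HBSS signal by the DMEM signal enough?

No, you need drug-free dishes as well. In fed HeLa cells, 100 nM bafilomycin for 3 hours induces S90 phosphorylation by itself. Giving every dish the same dose doesn't cancel this out. Your denominator would already contain a drug-induced signal, so the division could understate the starvation response.

Set up four conditions in each replicate: DMEM with vehicle, DMEM with bafilomycin, HBSS with vehicle and HBSS with bafilomycin. Harvest them together and blot for LC3, a loading control, phospho-S90 and total Beclin 1.

For flux, compare LC3-II with and without the drug within each medium. The drug remains a standard tool for that job.

For signaling, divide phospho-S90 by total Beclin 1 in each lane, then compare HBSS with vehicle against DMEM with vehicle. Expect very little signal in the fed vehicle lane. If it is too close to background to divide by, give the two normalized values and their difference.

You can still use one set of lysates, but take your phosphorylation result from the vehicle dishes.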